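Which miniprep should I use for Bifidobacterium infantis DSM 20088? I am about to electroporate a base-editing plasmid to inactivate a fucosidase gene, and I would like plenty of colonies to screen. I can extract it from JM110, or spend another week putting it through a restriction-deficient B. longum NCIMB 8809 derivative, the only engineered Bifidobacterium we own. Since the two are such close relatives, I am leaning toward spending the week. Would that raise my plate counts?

Don't count on it. Kinship does not guarantee protection, and plasmid from that very derivative transforms B. longum DSM 20219 worse than unmethylated DNA does. The Bifidobacterium donor to prefer is a restriction-deficient version of your exact recipient, which you don't have. Any other would first need to prove itself side by side with E. coli preparations in DSM 20088.

You have little reason to go to that trouble, because unmethylated base-editing plasmids already transform DSM 20088 well. Save the week, and electroporate 0.5–1.5 µg of the JM110 preparation per 100 µL of cells.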